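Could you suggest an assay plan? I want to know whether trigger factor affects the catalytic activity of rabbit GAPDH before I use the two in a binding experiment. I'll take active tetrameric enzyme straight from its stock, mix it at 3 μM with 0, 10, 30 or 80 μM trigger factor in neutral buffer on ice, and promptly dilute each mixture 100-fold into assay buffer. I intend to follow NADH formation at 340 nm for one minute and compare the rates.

Your one-minute initial rates suit this experiment.

The time to worry about them is when rabbit GAPDH is being refolded with trigger factor. The chaperone then holds largely folded monomers and competes with their assembly into tetramers. Activity appears after a lag that grows with chaperone concentration, so a brief reading underestimates recovery. Your enzyme comes straight from the stock as an active tetramer, and it has no assembly step to wait for.

1. Prepare all four mixtures from the same GAPDH stock. Balance the volumes with trigger factor storage buffer, so that differences in salt or glycerol cannot pass for an effect of the protein.

2. Make three independent mixtures per concentration, and stagger them so that each spends the same time on ice.

3. Bring the assay buffer, containing NAD⁺ and substrates, to one fixed temperature. Start each assay with your 100-fold dilution, mix quickly, and record at 340 nm for one minute.

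4. Run a blank containing the highest trigger factor concentration and no GAPDH, along with a buffer blank. These reveal any background absorbance change that needs subtracting.

5. Fit a line to the beginning of each trace. As in any enzyme assay, if the trace flattens quickly because substrate is being consumed or product is accumulating, use less enzyme throughout the series.

6. Calculate relative activity as 100 × (initial rate with trigger factor) / (initial rate without it), using blank-corrected rates.

7. Plot the replicates against trigger factor concentration. State the concentrations in the cuvette as well, which are 0, 0.1, 0.3 and 0.8 μM, because your conclusion about catalysis applies to those.

Go ahead with the short recordings, and read any reproducible difference in initial rate as an effect of the trigger factor preparation on native enzyme activity.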